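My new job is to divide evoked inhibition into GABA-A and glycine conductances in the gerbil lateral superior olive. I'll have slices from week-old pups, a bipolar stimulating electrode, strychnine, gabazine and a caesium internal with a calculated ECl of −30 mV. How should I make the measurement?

Picking one voltage would mean testing two candidates under one condition, and I'd undervalue whichever works poorly there. I remember how incubation on ice lets an antibody block a human protein while missing its slower-binding mouse counterpart. My overlooked candidate would be the receptor reversing nearest my holding potential, and I might write off GABA.

In cochlear nucleus, GABA-A currents can reverse 10–15 mV below glycine currents and about 30 mV below calculated ECl. That's unexplained, and reports are mixed, so I must check in gerbils.

For each cell, with CNQX and APV added throughout to block glutamate currents, I'll cover −105 to +15 mV in control, strychnine and both blockers. I'll correct for junction potential and series resistance, subtract to obtain glycine, locate both reversals and compare slope conductances at −60 mV.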